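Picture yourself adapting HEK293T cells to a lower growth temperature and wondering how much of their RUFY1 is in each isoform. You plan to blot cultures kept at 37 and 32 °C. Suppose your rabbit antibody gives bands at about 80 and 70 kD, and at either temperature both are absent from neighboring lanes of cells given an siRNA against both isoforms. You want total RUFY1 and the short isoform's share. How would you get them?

A hasty analyst who remembered something bad about RUFY1's lower band would throw it away, and so lose about half the RUFY1 in ordinary HEK293T cells, where the isoforms are about equally abundant.

Recall where that warning applies. In HeLa lysates probed with sc-398740, the 70 kD band is non-specific and survives knockdown, so you measure only the 80 kD band and call it long-isoform RUFY1. Now look at our example. We have another antibody, and both bands disappear when RUFY1 is silenced, in these cells and at both temperatures. An unrelated protein would have stayed behind. Both bands count.

So we proceed in the ordinary way. First, lyse the cultures for 30 minutes on ice in RIPA containing protease inhibitors. Spin for 10 minutes at 16,000 × g, and measure protein in the supernatant.

Second, separate equal amounts by SDS-PAGE, transfer to PVDF, and leave the membrane overnight in 10% skim milk.

Third, give it 2 hours with primary antibody and 1 hour with HRP secondary, washing after each. Both incubations are at room temperature in PBS with 0.05% Tween 20. Develop by ECL, and detect α-tubulin for loading.

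Fourth, measure the bands on an unsaturated image. Call the upper one L, the lower one S, and tubulin T. Total RUFY1 is (L + S)/T. The short isoform's share of the signal is S/(L + S), which needs no loading correction because both bands come from one lane.

Finally, divide the total at 32 °C by the total at 37 °C for each replicate. Report that as the fold change in total RUFY1, and give the short isoform's share at each temperature beside it.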